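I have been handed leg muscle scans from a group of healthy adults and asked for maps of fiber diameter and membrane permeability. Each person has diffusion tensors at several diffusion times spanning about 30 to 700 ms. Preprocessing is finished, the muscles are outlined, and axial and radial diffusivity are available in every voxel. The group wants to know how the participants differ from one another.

The random permeable barrier model gives me three unknowns: free diffusivity D0, membrane time scale τ and membrane density ζ. Since different τ and ζ pairs trace almost the same curve, free voxel fits will be noisy.

My first instinct is to pin D0 to axial diffusivity, but that is probably about 10% too high. The fit would lower τ and raise ζ, giving diameters too small and permeabilities too large. Bounding τ would leave most of the diameter error, so D0 deserves most of my care.

First, I'll average each person's radial diffusivity over a large muscle region at every time and fit all three parameters freely.

Second, I'll divide that D0 by their mean axial diffusivity above 50 ms. I expect a ratio near 0.9 and D0 near 1.6 µm²/ms. Those expectations come from one scanner without histology, so my own estimates take priority.

Third, I'll fix each person's D0 at the cohort ratio times their axial mean.

Fourth, I'll restrict τ around the regional values, probably to 350–750 ms.

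Fifth, I'll generate 100 random dictionaries of 1,000 curves, with ζ between 0.1 and 3 and independent noise matching the scans. Each voxel gets the median of its best matches. Diameter is 2√(D0·τ)/ζ, and permeability is √(D0/(4τ)).

Then I need checks. Random parameters alone give diameters mostly within 25–100 µm, so I'll overlay their histograms on mine. I'll also refit with D0 moved ±10%. If τ collects at the bottom of its range, I'll suspect a high D0, and at the top, a low one. Smooth maps can still be wrong, so the regional free fits stay in the report.

Finally, I'll explain that these settings confine permeability to about 23–34 µm/s and tie it to axial diffusivity, so it cannot be read physiologically. We should compare diameters, trusting rankings more than absolute sizes.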